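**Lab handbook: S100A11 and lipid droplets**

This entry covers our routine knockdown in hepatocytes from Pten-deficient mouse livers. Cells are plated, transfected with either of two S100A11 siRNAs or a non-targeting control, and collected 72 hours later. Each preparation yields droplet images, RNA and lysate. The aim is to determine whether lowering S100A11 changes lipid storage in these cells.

When S100A11 is suppressed for a month or longer in a mouse's liver, S100A10 protein can fall without its mRNA and confuse the disease readouts. This assay ends after three days in culture, where that secondary loss is not expected. Use the ordinary validation.

1. Confirm S100A11 loss by RT-qPCR and western blot, because a poor transfection can resemble a negative result.
2. Check related transcripts, including S100a10, by qPCR, because an siRNA can cross-target similar messages.
3. Measure droplet area per cell on coded images and divide by the matched control value, because baseline lipid varies between isolations.
4. Treat each mouse's preparation as one replicate, because its wells are not independent.
5. Compare the two siRNAs, because agreement makes an off-target explanation less likely.
6. If these checks pass, report the result as the effect of short-term S100A11 knockdown in culture. No S100A10-only group or S100A10 rescue is needed.

Results on these proteins and liver fat are mixed between labs and may not transfer between systems, so check that your effect repeats in fresh isolations.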